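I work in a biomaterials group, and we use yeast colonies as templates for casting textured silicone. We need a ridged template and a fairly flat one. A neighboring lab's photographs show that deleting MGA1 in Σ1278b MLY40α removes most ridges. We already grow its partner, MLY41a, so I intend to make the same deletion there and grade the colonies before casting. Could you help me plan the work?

First sequence RIM15 in both parents. MLY40α carries a premature stop, 1216G>T, that MLY41a lacks. It leaves the parent well ridged but sharply amplifies mga1Δ, as it does tpk2Δ, so those photographs exaggerate what one deletion achieves.

Next, delete MGA1 in your verified RIM15⁺ stock, expecting little flattening. For the flatter template, delete RIM15 as well, and grade wild type, both singles and the double together. Some texture will remain. Keep all four MATa, since your neighbors' MATα colonies also owe a little of their smoothness to mating type itself.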